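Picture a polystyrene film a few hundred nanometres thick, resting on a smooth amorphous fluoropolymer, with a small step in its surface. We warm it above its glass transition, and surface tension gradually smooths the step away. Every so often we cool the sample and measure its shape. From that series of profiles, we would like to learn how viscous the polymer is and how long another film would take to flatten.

You may hear that such gentle flow suppresses slip. Compared with dewetting it does, probably because some chains stay adsorbed. But what remains can still dominate. Above roughly 100 kg/mol, the slip length b plateaus near 300–350 nm. Its scale is monomer size times monomers between entanglements, and tens of nanometres belongs only to short chains.

So calculate 1 + 3b/h₀, using the mid-step thickness. At 500 nm, you get about three. Divide your no-slip annealing time by that factor, and multiply your no-slip viscosity by it. Then check against an identical film on bare silicon.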